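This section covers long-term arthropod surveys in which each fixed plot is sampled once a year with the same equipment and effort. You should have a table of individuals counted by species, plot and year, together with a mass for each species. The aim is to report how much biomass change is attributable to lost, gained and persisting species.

Measure sampling noise by halving each sample, and anchor all between-year comparisons to it.

1. Assign k of the N individuals at random to A and the remainder to B, with k drawn from Poisson(N/2) and neither half empty. Staying within one sample excludes real decline, which reshuffling pooled years would count as noise.
2. Partition A versus B both ways and label the results lag zero. They show how much biomass seems lost or gained by chance.
3. Compare A with A and B with B across years, from several starting years. Using halves throughout keeps detection comparable with the controls.
4. Model each component against lag, including zero, with plot and both years as random effects. Real change appears as departure from the controls.
5. Repeat on 1,000 random subsets that never reuse a plot-year, to avoid pseudoreplication. Give the median and central 95% of estimates per half-sample.
6. Refit without the controls, in case they alone drive the trend. Check against field replicates where possible, because validation is sparse and clumping can hide noise from the halves.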